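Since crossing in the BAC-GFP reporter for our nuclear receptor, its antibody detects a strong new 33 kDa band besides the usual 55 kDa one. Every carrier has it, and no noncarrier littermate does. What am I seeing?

Most likely it's a fusion of the receptor's N-terminus to GFP, made from the BAC. GFP is about 27 kDa, so if it was inserted in frame downstream of the native start codon, roughly 50 to 55 residues of receptor and linker would bring it to 33 kDa. An antibody against that stretch would detect it in every carrier, while the endogenous gene still supplies the 55 kDa band.

The possibilities, in order, are:

1. It is that fusion, in which case anti-GFP will detect the same 33 kDa band and your antibody's immunogen should include the retained N-terminal sequence. Switching to a C-terminal antibody should remove it.
2. The BAC makes a truncated receptor from its remaining exons, through a downstream start, an internal promoter or splicing around the cassette. GFP would then run separately at about 27 kDa, and a C-terminal antibody would probably detect the new band, which is about the right size for the hinge and ligand-binding domain.
3. The BAC overexpresses the receptor and you're seeing a cleavage product. This is less likely unless the 55 kDa band is also stronger in carriers. Lysing fresh tissue directly in hot SDS buffer should reduce any cleavage that occurs during preparation.

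Run carrier and noncarrier lysates on a 12% gel and probe for GFP and the receptor, ideally in two colors on one membrane, since incomplete stripping could fake a match. Even a construct mapped as a start-codon insertion can retain coding sequence, so amplify genomic DNA from the 5′ UTR into GFP, sequence it and check the translation against the immunogen. If it's still ambiguous, pull down GFP and blot for the receptor, or sequence RT-PCR products across the insertion.

A short N-terminal fusion lacking the DNA-binding and ligand-binding domains is usually harmless, and you can quantify the 55 kDa band as before. A fragment retaining the ligand-binding domain could interfere with signaling, so compare a few target genes between carriers and littermates. Either way, don't validate the reporter by co-staining with this antibody, because it may be detecting the transgene's own product, giving near-perfect overlap even in the wrong cells. Use an antibody or in situ probe against a region the transgene doesn't express, or check that GFP in carriers overlaps an independent cell-type marker in the same proportions as the receptor does in age-matched noncarriers.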